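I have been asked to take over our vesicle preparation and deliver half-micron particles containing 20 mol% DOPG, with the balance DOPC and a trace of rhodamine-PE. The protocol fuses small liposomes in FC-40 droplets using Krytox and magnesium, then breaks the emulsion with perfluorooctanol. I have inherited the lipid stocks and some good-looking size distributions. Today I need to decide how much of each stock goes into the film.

I shouldn't simply pipette 20%. This route keeps DOPC and dye roughly a third as well as DOPG, so I could finish above 40%, with a more negative surface. I'll run a pilot and get each lipid's after/before ratio by LC-MS with internal standards, relative to DOPG. Then I'll divide each target fraction by its retention and rescale to 100%. My provisional answer is 7.7% DOPG. That extrapolates from one formulation, so I'll also try mixes on either side and assay the finished vesicles before handing anything over.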